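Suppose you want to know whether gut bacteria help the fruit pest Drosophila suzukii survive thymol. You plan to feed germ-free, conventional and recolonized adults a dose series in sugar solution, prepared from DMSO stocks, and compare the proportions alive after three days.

1. Plan on 0.25% DMSO throughout, or 50 µL of 400× stock per 20 mL. In young Oregon-R D. melanogaster adults on sucrose, 2.5% kills germ-free flies but spares conventional ones, mimicking bacterial protection against a compound.

2. First give every group 0%, 0.25% and your normal level for three days, in three vials each, because tolerance in D. suzukii needs its own check.

3. Confirm good solvent-free survival, since sickly flies obscure the comparison.

4. Deliver thymol in one DMSO level that the weakest group tolerates, so that groups stay comparable.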